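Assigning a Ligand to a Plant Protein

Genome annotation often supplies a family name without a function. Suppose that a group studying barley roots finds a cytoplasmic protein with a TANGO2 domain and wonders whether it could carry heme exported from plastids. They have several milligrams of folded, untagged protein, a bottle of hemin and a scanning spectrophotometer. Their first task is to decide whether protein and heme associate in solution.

The experiment should begin by varying incubation time and redox conditions. Bound heme is recognized by its Soret band, but with ferric hemin a protein of this family may take more than four hours to produce one. Dithiothreitol (DTT) can both hasten and enlarge the band. A scan within the first hour in plain buffer therefore risks a false negative, as does a rapid titration.

1. Dilute the protein to 10 µM in 50 mM Tris-HCl, pH 7.9, containing 150 mM NaCl.
2. Divide it, and supplement one portion with 5 mM fresh DTT. Add 10 µM hemin, newly dissolved in DMSO, to both.
3. Start hemin-only and protein-only controls in each buffer at the same moment. DTT can degrade heme in air, so controls must be as old as the samples.
4. Hold everything at 20 °C in the dark. Record spectra from 300 to 600 nm on mixing, at 30 minutes, and hourly for six hours.
5. Subtract both buffer-corrected controls and follow the band near 412 nm to its plateau.
6. Using that incubation time and the better condition, titrate 0–30 µM hemin in separate tubes. Saturation around 10 µM suggests a 1:1 complex.

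An apparent Kd follows from fitting ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), in which ΔA is the corrected absorbance, P and H are total protein and heme, and S = P + H + Kd. Support a positive result with an identically incubated nonbinding protein and with tryptophan quenching corrected for heme absorbance.

Evidence for the timing is narrow, so the barley protein's own time course must guide the work. An effect of DTT does not prove a preference for ferrous heme, since DTT may also reduce cysteines or coordinate iron. Try sodium dithionite anaerobically if DTT fails or the oxidation state matters. Slow binding in a cuvette cannot by itself establish transport in roots.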